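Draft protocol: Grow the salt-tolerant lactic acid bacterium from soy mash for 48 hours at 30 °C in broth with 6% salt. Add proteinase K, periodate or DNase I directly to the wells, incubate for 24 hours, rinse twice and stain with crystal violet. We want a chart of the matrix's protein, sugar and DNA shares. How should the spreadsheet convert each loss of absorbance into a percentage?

Comments: This calculation treats each digestion as a clean subtraction that leaves everything else as it was. But cutting one component can rearrange the remainder and change how much dye it holds. The difference in colour then no longer measures what was taken away.

Here both protease and periodate may give darker wells than their controls, possibly by opening up a layer that remains attached. The spreadsheet would return negative shares or, if these were rounded to zero, declare protein and sugar absent. DNase may give the only decrease: it can work in spent medium this salty, and DNA may still be the scaffold at 48 hours. Strains differ, so replace the chart with an analysis that allows either direction.

1. Give each reagent a cell-free blank and a control in its complete buffer, including any detergent.
2. Photograph the stained wells before dissolving the dye, looking for wider coverage.
3. Calculate R as blank-corrected treated absorbance divided by blank-corrected control absorbance, and test both ways.
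4. Report R below one as support for a role in building or retaining biomass. Near one, confirm that the reagent is active in this medium.
5. For R above one, count attached cells in parallel wells before claiming growth, and do not score the target as absent.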